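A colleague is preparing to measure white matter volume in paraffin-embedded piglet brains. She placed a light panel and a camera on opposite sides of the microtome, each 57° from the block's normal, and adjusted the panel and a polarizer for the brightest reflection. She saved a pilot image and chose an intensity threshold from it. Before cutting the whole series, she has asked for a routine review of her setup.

The panel should move before cutting begins. She has aligned it at Brewster's angle, which suppresses buried tissue but gives weak anatomical contrast beneath prominent blade marks. A threshold on such images is liable to follow the wax finish.

She should keep the camera and the s-passing polarizer fixed, lift the panel a few degrees, and point it down at a face containing gray and white matter. Several positions should be compared on that face. Heavy striping over faint anatomy calls for more offset, while visible submerged tissue calls for less. She should take the strongest contrast with negligible show-through. Continuing until every stripe vanishes would let deeper tissue into her volumes, so remaining lines are better handled by column normalization or Fourier masking.

Her threshold must then be chosen afresh from anatomical landmarks, because the brighter tissue may now be the darker one. This advice rests on limited visual observations, so she should verify piglet boundaries against stains and check resliced views for depth smearing.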